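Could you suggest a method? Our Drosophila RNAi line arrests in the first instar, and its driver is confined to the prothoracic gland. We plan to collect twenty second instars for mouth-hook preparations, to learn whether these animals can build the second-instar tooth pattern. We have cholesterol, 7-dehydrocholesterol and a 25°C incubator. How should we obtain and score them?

You might fear that RNAi will damage the hook-forming cells directly, but your driver is not active there.

Stopping at an early success is risky whenever the conclusion concerns something beyond it, because a system can clear one hurdle and fail the next. Here, extra sterol can get most larvae with generally feeble ecdysone synthesis through a single molt, probably by way of residual enzymes. Anyone locating the defect from that molt could wrongly blame cholesterol supply.

Your larvae may get just that nonspecific help, but your question ends at the second-instar hooks. Their presence answers it, whatever supplied the hormone and whatever happens afterwards. Feed from hatching, starting with cholesterol at 40 µg per ml, and try 7-dehydrocholesterol if few molt. Collect the molted larvae, mount their hooks, and compare the teeth with those of normal second instars.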